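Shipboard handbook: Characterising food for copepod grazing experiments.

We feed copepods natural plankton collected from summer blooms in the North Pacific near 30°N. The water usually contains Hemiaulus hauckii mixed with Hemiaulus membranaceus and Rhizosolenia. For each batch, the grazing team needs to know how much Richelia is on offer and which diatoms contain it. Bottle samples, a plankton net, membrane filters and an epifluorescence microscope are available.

The usual approach is to count yellow-orange trichomes on a filter, but this can omit practically all the Richelia in H. hauckii. Its symbionts may emit only red, matching the chloroplasts, and the filter's optical interference masks them. Follow these steps instead.

1. Filter a known volume of the feed water and count each host species, because a net catch cannot supply reliable concentrations.
2. Count orange Richelia in the other two hosts on that filter. They stay visible even when those in H. hauckii are hidden, so never use them as its positive control.
3. Tow gently at every collection site and mount living material in seawater on glass. This removes the membrane's interference. Preserved material cannot be assumed to work.
4. Count H. hauckii cells drawn from many chains, then press the coverslip to crush them slightly and spread their contents. Counting first secures the denominator, and crushing exposes symbionts that whole cells conceal. Never skip it when hosts look empty.
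5. With optics that transmit red fluorescence, look for a trichome ending in a heterocyst, since shape identifies the symbiont in either colour. Log colour and heterocyst number. Accept negatives only from dispersed cells, and keep unreadable cells in a separate tally so they do not depress prevalence.
6. Divide positive hosts by scored hosts to obtain prevalence. Multiply by hosts per litre and mean heterocysts per positive host to obtain heterocysts per litre. Nearly universal occupancy and about two heterocysts per host are plausible, but use your own values because the evidence covers only one region.
7. Report variation among chains and tows as uncertainty. Note that applying tow ratios to bottle water assumes they do not change with depth.
8. Compare filters, whole cells on glass and crushed cells for the first batch and each new water mass. Orange symbionts and agreement among preparations justify direct filter counts.

These counts describe the food supply and do not measure nitrogen fixation.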